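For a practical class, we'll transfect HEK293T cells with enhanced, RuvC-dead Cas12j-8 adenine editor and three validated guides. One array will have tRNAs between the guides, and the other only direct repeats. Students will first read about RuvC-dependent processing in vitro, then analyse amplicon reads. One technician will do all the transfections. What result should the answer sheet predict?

Uneven student technique needn't concern you, since the technician handles every transfection.

The harder matter is that the reading describes an isolated protein, while the exercise measures an outcome in cells. Removing a function can stop a defined reaction completely without stopping the cellular process, which has many more participants. Your students will take the repeat-only array for a negative control, and may dismiss real editing as contamination.

Predict editing from that array at all three sites, near single-guide levels. This dead editor uses plain arrays in HEK293T, reportedly even without a 3′ ribozyme, and no one knows how. Don't promise that either array will win.

As the evidence covers few spacers, rehearse with single guides and their mixture, keeping editor and total guide DNA equal. Have the sheet say that a bare array is the starting design, with processing elements added only if it underperforms that mixture.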